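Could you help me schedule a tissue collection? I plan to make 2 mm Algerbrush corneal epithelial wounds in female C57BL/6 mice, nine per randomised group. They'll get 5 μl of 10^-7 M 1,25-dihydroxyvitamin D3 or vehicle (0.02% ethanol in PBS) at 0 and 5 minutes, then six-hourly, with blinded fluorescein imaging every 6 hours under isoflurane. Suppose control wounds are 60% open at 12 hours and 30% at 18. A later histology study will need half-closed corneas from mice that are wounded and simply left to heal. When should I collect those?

I get a closure rate of about five percentage points an hour, putting half closure at 14 hours. Assuming a steadily advancing edge instead gives about 13.8. But your controls receive drops and anaesthesia, so I need to ask whether undisturbed mice would keep the same schedule.

Ethanol can injure epithelium, but 0.02% is roughly 3 mM, a thousandth of the concentration used to loosen it. Each drop contains about a nanolitre and clears within minutes, and only four are given before 14 hours. Shifting the answer by an hour would require about a 7% change in healing rate, which seems implausible from that exposure or such brief wetting.

Isoflurane and imaging could slow healing through cooling and corneal drying. However, the sessions at 6 and 12 hours total perhaps 10 to 20 minutes out of 840. Even if migration stopped throughout and for as long again afterwards, the shift would be only about 20 to 40 minutes, or two to three percentage points.

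I would collect at about 14 hours after wounding, keeping the same wounding procedure, analgesia and time of day. Wounding at 7 pm would mean collecting at 9 am, provided the first study also starts in the evening.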